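A high estimate of adaptive evolution is easily read as proof of many beneficial mutations. However, analysts often discard the commonest variants first. In DNA that doesn't recombine, these can reveal mildly harmful mutations carried along by good ones. With that evidence gone, harmful changes get counted as adaptive.

Equal colour in dye extracts from two bacterial films can deceive as well. A treated film may hold on to more crystal violet, possibly because its cells are packed more densely, and the extra staining goes unseen. The two cases share only a pattern, in which what is left out differs from what is examined.

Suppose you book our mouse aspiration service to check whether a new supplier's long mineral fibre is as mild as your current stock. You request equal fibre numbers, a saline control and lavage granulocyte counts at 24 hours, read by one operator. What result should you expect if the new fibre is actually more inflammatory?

Your request judges a whole organ from the portion that can be removed, so it will miss any response concentrated in the remainder. Saline acts as the frequency cutoff or the dye solvent does, admitting only free cells from airspaces it reaches. The new fibre could give a higher count, but it could also give an equal or lower one and be wrongly accepted.

Lavage can underestimate acute inflammation from long mineral fibres enough to put them in the wrong order. Retention in congested tissue is a possible reason, and the evidence is too thin for a correction factor. Dye can be extracted again, but here we need to see the tissue undisturbed.

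Please book additional mice in every group for histology at 24 hours. We will fix their unlavaged lungs with 10% formalin and score coded sections of all lobes. Accept the new fibre as comparably mild only if counts and lesion scores both support it.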